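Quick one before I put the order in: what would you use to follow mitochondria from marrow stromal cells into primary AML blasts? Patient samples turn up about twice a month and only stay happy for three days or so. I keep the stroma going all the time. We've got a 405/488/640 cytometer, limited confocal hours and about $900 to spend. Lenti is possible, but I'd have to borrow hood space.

I'd order a mitochondrially targeted GFP lentivirus and make stable stroma. It suits your 488 laser, avoids dye leakage, and leaves donors ready whenever a patient sample arrives. A small ready-made aliquot should fit $900 and minimize borrowed hood time, but confirm the quote. If your stroma is primary, transduce early and freeze plenty.

Co-culture for 24 to 48 hours, then measure GFP in singlet blasts using CD45-APC and DAPI. Set gates on blasts grown with unlabeled stroma, and save the confocal for confirming that the signal is internal.

If a sample arrives first, MitoTracker Deep Red at 25 to 50 nM works as a stopgap with CD45-FITC. It leaks even after thorough washing, so stain as soon as you hear of a sample, rest the washed stroma overnight to 24 hours in dye-free medium, and rewash. Check for remaining leakage with a conditioned-medium control. Skip mCherry and CMXRos, which your lasers excite poorly.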